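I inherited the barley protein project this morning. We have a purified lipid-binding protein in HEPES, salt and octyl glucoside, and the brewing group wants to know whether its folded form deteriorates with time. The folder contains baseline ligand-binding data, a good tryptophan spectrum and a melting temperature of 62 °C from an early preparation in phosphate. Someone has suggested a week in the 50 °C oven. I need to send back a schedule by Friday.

A quick result from that oven could label the protein short-lived when I had simply melted it on day zero. The 62 °C figure predates the octyl glucoside, and mild detergents can matter a lot. Wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold apparently loses about 12 °C in 0.75% CHAPS, going from 49 to 37 °C, which puts its hold near 25 °C.

I can't just subtract twelve, though. Other buffer differences may contribute to that gap, and different labs see rises as well as falls with their proteins. I need my own curve.

I'll heat today's formulation and a detergent-free control from 20 to 95 °C, tracking the barycentric mean wavelength of tryptophan emission. From the first transition I'll take the onset and the steepest point. My oven setting will be 10–12 °C under the steepest point in detergent, provided that is also under the onset.

Then I'll test ligand binding against −70 °C stock on days 0, 1, 3 and 7, remembering that refolding could hide an overly warm hold.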